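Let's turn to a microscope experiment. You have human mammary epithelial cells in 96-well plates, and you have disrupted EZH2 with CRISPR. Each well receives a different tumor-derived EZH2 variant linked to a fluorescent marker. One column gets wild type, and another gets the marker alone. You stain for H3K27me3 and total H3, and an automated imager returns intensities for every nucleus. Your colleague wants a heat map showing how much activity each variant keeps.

The marker-only column is the one place on that plate with no EZH2 protein supplied, and these cells still have EZH1. That paralog uses the same PRC2 partners. It can rise when EZH2 disappears and fall when EZH2 returns, even if the returning protein does no chemistry. So that column may have a source of methylation that your variant wells have largely lost.

Imagine it sits a fifth of the way up the true scale. Call it zero, and a half-active variant reads 38 percent. An inactive one reads minus 25, and somebody announces a special dominant negative.

The step that matters most, then, is to take your zero from cells rescued with catalytically dead EZH2. Choose an active-site change away from binding surfaces, such as Y731F, and check your isoform's numbering.

Prepare dead, wild-type, variant and marker-only populations in parallel, along with control-guide cells. Sort on the marker for matched expression near the endogenous level. You might deliver guide and rescue together, sort on day 7 and fix on day 14.

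From companion cultures, confirm every construct's expression by western blot and its assembly by co-immunoprecipitation, including the dead one. Blot EZH1 everywhere. It should be similar across rescues, and wild-type rescue should resemble the control-guide cells.

Now let S be nuclear H3K27me3 divided by total H3. Within each independent replicate, calculate 100 × (S_variant − S_dead)/(S_WT − S_dead). Give the marker-only wells their own tile on that scale. A positive value there doesn't mean your knockout failed.

Read the map carefully. A variant that is unstable or cannot assemble may leave EZH1 high and imitate partial activity, so flag it and compare it with marker alone. A variant at zero may have an intact active site but fail to engage nucleosomes.

Finally, the evidence here is limited, and EZH1 is implicated only by correlation. Your plate will tell you how large the gap is. If there is none, either baseline works.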